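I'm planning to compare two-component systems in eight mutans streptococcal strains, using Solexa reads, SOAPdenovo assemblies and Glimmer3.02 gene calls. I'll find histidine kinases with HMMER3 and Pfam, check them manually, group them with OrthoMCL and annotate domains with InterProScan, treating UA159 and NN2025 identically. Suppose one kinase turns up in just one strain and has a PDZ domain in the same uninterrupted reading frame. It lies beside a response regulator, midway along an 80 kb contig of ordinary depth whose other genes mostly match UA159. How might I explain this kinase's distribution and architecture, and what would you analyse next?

Short-read assembly and Glimmer work best on pure cultures with compact, intron-free genomes and few long repeats, while Pfam searches rely on recognisably conserved domains. Mutans streptococci and their kinases fit these assumptions well.

Contamination or misassembly could produce a strain-specific gene, but contaminant DNA would usually form separate contigs of unusual depth. This gene lies deep within a normally covered contig of largely UA159-like genes, so an artefact would require two false joins. An accidental domain fusion is similarly unlikely, given the continuous reading frame and neighbouring regulator. PDZ domains occur widely in bacteria, including in some membrane sensors. Glimmer could overlook a compositionally unusual gene in other strains, although missing it in all of them is improbable, and a translated search of their assemblies would readily expose that.

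The kinase is therefore most likely part of a real accessory two-component system, acquired horizontally with its regulator. Loss from other lineages is the main alternative, especially if the carrier is distantly related to the rest. The PDZ domain probably arrived already attached and may contribute to peptide or protein sensing, although annotation alone cannot establish this.

The next analysis is to align the region across strains, locating the insertion boundaries and looking for empty sites, gene remnants, integrases, direct repeats and atypical base composition. Trees of the kinase, regulator and PDZ domain, compared with the core-genome tree, would help separate transfer from loss and date the fusion. Membrane topology prediction would indicate whether the PDZ domain faces outward, and neighbouring peptide or transporter genes might suggest its signal.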